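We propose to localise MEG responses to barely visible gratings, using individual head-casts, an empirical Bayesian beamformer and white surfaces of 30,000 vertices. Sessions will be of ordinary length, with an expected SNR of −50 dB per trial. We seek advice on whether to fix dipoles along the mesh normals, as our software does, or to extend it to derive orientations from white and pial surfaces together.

Review: Head movement would be the customary objection, but the casts deal with it. The more interesting issue is the use of a convenient geometric substitute for the true current direction. Such substitutes cost something whenever the data are sharp enough to expose their error. In clean recordings, MEG distinguishes about 15°, which probably explains why 10° refinements of white normals achieve nothing while white-to-pial links, some 25° away, tend to fit better.

That advantage requires a strong signal. At −50 dB per trial, expect even widely differing orientations to be indistinguishable, so the extension would offer no detectable return. I support the first option. The applicants should take the decimated white-surface normals, compute their lead fields and invert with the software as it stands.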